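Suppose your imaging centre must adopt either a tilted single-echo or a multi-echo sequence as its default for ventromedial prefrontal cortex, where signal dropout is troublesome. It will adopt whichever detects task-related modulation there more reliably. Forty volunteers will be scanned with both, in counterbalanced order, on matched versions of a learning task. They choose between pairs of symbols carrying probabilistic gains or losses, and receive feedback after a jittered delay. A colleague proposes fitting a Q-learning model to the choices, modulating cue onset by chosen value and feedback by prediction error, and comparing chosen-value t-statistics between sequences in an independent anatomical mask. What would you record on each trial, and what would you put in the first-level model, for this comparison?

The centre needs to know which sequence better detects a task signal in this region, with each volunteer serving as their own control. I am therefore mostly concerned about anything that could favour one sequence unfairly.

Chosen value tends to rise as people learn, while responses get faster, and gain cues differ from loss cues in salience. A value regressor could absorb some of these effects. That would matter for a claim about what the region computes, but here they are task-related BOLD signals expected under both sequences. Adding correlated regressors to separate them would sacrifice precision without making the comparison fairer.

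Practice could improve learning in the second session, but counterbalancing should distribute that evenly, provided task versions are also crossed with sequence. Separate learning rates for each session could add fitting noise, so I would fit one parameter set per person. The jittered delay should adequately separate choice from feedback.

The acquisitions themselves worry me more. Different repetition times change the number of volumes and their autocorrelation, which can inflate first-level t-statistics if noise is poorly modelled. Automatic intensity masking could also discard the very dropout voxels at issue, leaving each sequence judged on different tissue.

On each trial I would record the symbols, their positions, the choice, the outcome, and the cue, response and feedback times, flagging misses. The first-level model would contain cue onset modulated by mean-centred chosen value and feedback onset modulated by mean-centred prediction error, all convolved with the haemodynamic response. I would add missed trials, six motion parameters and drift terms, using the same design for the single-echo and optimally combined multi-echo data. Response time would stay in the log.

So I would adopt your colleague's model and compare mean chosen-value t-statistics within participants. My two precautions are to estimate prewhitening separately for each sequence and to use identical anatomical voxels with intensity masking disabled. I am fairly confident this is a fair test, though forty people may not resolve a small advantage.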